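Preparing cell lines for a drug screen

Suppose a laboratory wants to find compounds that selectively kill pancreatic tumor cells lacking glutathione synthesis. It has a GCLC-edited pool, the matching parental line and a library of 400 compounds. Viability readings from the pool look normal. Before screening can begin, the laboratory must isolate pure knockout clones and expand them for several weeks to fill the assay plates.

Most people would add a ferroptosis inhibitor or glutathione ethyl ester. However, these knockouts die mainly by apoptosis, and the ester may leave their glutathione depleted. The screen could then lack clones altogether, or mistake poor culture survival for drug sensitivity. Isolate and maintain the cells in fresh 3 mM plain reduced glutathione with 100 µM β-mercaptoethanol, treating parental controls identically. Include both ingredients, since glutathione by itself permits four days of growth yet scarcely any colonies. Experience varies among laboratories, so confirm colony growth over 10–17 days before screening.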